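Dear colleague,

Procedures that make a sample measurable often take something away from it, and the most exposed or weakly attached parts go first.

People studying cyanobacterial membranes use EDTA to remove part of ATP synthase and so speed NADPH production. Unfortunately, the light-collecting antennae leave as well. Under weak illumination the membranes now catch less light, and the benefit of the treatment seems to level off prematurely.

People studying how ATP synthase is built run it on gels with a blue dye that supplies charge. The dye can break off the catalytic head, which is then mistaken for a piece awaiting assembly. Both groups risk crediting the organism with a shortfall of their own making, which brings me to your proposal.

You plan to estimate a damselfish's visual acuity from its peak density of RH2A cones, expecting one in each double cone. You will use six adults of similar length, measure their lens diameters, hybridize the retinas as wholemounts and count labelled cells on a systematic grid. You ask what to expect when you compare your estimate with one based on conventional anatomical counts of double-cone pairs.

Expect yours to tend lower and to vary more among fish, although some retinas may agree well. Hybridization is your counterpart of the EDTA and the dye, and your cones stand out from their support as the antennae and enzyme heads do. Processing probably removes some of them, though that explanation is less certain than in either biochemical case. Patchy loss can both flatten and relocate the peak, so you could conclude that the fish sees more coarsely than it does, and best in the wrong direction.

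I can't offer a correction factor. Instead, orient both eyes and reserve one, fixed and unhybridized, for counting. Use the hybridized eye to verify one RH2A member per intact pair across the retina. In the reserved eye, count pairs at about 200 systematic random sites, sampling more finely near the peak. Score each pair once, since counting both members doubles the density, and calculate acuity from that peak.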